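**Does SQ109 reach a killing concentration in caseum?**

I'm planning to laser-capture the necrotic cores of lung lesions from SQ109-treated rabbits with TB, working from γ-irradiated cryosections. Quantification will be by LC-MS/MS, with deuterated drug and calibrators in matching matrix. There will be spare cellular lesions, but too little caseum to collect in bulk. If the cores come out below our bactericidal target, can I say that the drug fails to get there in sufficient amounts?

**Best answer:** Scale the caseum readings with a factor borrowed from cellular lesions, and see whether your verdict survives changing that factor. Laser-captured rims run about tenfold under whole cellular lesion homogenates for SQ109, and uninvolved lung about 2.5-fold under its own. That happens even with your standards and careful technique, so a low raw reading cannot establish failure.

Homogenize some of the spare cellular lesions without irradiating them. Divide their concentrations by those of closely matched, laser-captured cellular tissue from the same rabbits, then multiply your caseum values by the resulting factor. How well it transfers to caseum is unknown, so repeat the calculation over a plausible range, perhaps 2.5 to 20. A reading at half the target would pass throughout that range, whereas one at a tenth would not.

Freeze the tissue promptly, too. SQ109 almost vanishes from ex vivo caseum within a week, although brief handling may or may not matter.

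Call the target reached or missed only if the whole range agrees. Otherwise, report the question as unresolved.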